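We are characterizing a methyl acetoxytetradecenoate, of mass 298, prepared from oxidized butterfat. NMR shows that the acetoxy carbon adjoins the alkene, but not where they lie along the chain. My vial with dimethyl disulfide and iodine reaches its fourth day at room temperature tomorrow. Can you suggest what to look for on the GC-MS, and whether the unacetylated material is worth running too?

Look first at mass 286. Allylic acetates mainly swap acetate for methylthio, giving two isomeric alkenes instead of the usual adduct, while tris(methylthio) products, here 380, remain minor after four days. Subtract 86 from each isomer's diagnostic fragment to obtain the masses flanking the three-carbon allylic unit. Then locate the oxygen in a separately hydrogenated portion, and assign the double bond to the other two carbons. The free alcohol is worth a one-day reaction, which gives mainly the normal bis(methylthio) adduct. Avoid acid hydrolysis afterward, or you will again have mostly thioethers.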